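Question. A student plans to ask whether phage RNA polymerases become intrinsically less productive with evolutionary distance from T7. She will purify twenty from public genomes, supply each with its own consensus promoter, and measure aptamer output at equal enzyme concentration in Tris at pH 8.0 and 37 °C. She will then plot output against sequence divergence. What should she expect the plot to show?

Model answer. The design takes one member's customary conditions as the yardstick for a varied family. Each measurement then mixes capacity with how well those conditions happen to fit, and the order can change when they do. Blood platelet tests show the pattern, though their mechanism is unknown: a calcium diluent beats plain saline in rested samples, but apparently loses in fresh ones.

Here the shared condition is pH 8.0, which suits T7. Any enzyme with a distant optimum will plot too low. The slope can't be predicted, but if such enzymes are commoner among remote relatives, she could mistake a change in preference for a loss of ability.

It is known, from only a few examples, that genome-mined phage polymerases can peak sharply around pH 6.5, even when related to T7. Standard buffer understates these about two- to sixfold, and adding pH 7.0 may recover little. She should run all twenty at pH 6.5 in 40 mM MES and at 7.5 in HEPES from the outset, adding 6.0 and 8.0 if possible. After diluting into a common neutral dye buffer, since acidity affects fluorescence, she should plot each enzyme's best signal relative to T7's best.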